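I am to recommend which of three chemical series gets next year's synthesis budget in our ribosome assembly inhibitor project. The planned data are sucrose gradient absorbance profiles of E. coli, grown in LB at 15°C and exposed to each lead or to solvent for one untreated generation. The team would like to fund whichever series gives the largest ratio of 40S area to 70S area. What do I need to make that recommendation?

The only harvest comes after a full generation in the cold, when even vancomycin, at twice its minimum inhibitory concentration (MIC), puts a particle near 40S. Our ratio could therefore award the budget to a cell-wall inhibitor.

I'll request solvent, vancomycin and tetracycline cultures alongside the leads, with equal MIC multiples and [14C]-uridine added with each drug. We'll collect counts and absorbance at one and six hours. If vancomycin matches a lead late, I'll try the earlier comparison first.

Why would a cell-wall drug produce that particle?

The cause is unknown. Lysis might generate it, or envelope stress might indirectly make a true precursor accumulate. It is documented only under the conditions we intend to use.

For each lead, I want excess unprocessed 23S rRNA relative to solvent fractions, associated DeaD, a shortage of late proteins, and label moving into 50S and 70S after washout. Vancomycin's particle might pass those tests too, so I'll read them beside the controls. Bulk translation, cell-free translation and ribosomal protein synthesis must also remain intact. I will hold the recommendation until I can rank the series on that combined evidence.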